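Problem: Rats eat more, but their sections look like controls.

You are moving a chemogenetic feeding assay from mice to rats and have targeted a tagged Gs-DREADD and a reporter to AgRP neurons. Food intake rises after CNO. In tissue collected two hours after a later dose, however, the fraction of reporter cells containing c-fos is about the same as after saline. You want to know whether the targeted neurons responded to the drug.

Explanation: These counts cannot settle the question. In mouse AgRP neurons, c-fos reports Gq activation well, whereas Gs activation can leave it flat while raising phosphorylated CREB (pCREB) and prolonging feeding for days. Gq, in turn, produces no detectable pCREB rise. CREB phosphorylation therefore need not lead to c-fos. The mouse evidence is thin, so check whether rats behave alike.

Action: Pilot both stains on adjacent sections from freely fed rats, perfused early in the light phase. Include receptor-expressing rats given saline and reporter-only rats given CNO. Add fasted tissue as a candidate positive control for pCREB, and Gq-activated tissue for c-fos.

For every rat, calculate the percentage of reporter cells positive for each marker. If pCREB rises in fed rats only when receptor and CNO are combined, the neurons responded, whatever c-fos shows. Make pCREB your primary endpoint in that case. With pilot difference Δ and between-rat standard deviation σ, about 16(σ/Δ)² + 1 rats per group gives 80% power at two-sided α = 0.05. Keep c-fos-negative rats in the feeding analysis.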